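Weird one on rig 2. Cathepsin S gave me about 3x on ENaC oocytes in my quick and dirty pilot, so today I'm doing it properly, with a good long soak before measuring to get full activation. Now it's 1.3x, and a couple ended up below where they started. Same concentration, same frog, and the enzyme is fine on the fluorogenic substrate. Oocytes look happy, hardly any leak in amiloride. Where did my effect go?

Probably into the long soak. Activated ENaC loads the oocytes with sodium, triggering feedback inhibition and channel retrieval, which could take them below baseline. Overdigestion is the runner-up: prolonged exposure may degrade channels, so the current peaks and then falls.

1. Go back to the pilot timing on a few oocytes to confirm the 3x.
2. Repeat the long soak in low sodium, replacing most NaCl with NMDG chloride, or with 2 to 10 µM amiloride. Wash, then measure amiloride-sensitive current in normal solution.
3. Run matching soaks without enzyme to measure rundown, and leave oocytes unclamped between readings.

If limiting sodium entry rescues the effect, keep doing that. Otherwise, try chymotrypsin afterwards at 2 µg/ml. A big rise means uncleaved channels remain, suggesting turnover or enzyme fading during the soak, while little response fits channel damage or loss. Either way, use a short exposure, chosen from a quick cathepsin S time course and fixed for all groups.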